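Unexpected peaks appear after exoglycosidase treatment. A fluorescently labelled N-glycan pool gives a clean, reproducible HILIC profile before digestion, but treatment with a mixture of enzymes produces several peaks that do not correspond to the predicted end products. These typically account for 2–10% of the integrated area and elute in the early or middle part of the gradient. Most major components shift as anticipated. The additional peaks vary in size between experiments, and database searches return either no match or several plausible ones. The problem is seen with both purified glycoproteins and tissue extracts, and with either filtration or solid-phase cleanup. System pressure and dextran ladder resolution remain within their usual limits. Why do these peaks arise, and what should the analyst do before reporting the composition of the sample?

Incomplete digestion is the likeliest cause, especially with peaks that vary between runs. Redigest overnight with fresh enzymes, sequentially if their buffer requirements differ. Intermediates should shrink as end products grow.

Peaks that grow instead suggest contaminating glycosidase activity. Bovine kidney fucosidase, for example, can carry traces of beta-N-acetylglucosaminidase, which may remove terminal GlcNAc overnight and let mannosidase trim further than predicted. Check the certificates, test each enzyme on a known labelled standard it should leave intact, and replace any offender, preferably with a recombinant version. Run an enzyme-only blank through cleanup to reveal fluorescent contaminants, and incubate sample in buffer alone to detect degradation, particularly desialylation. These call for cleaner reagents or milder conditions, respectively.

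Persistent peaks may be real, resistant glycans previously hidden by coelution. Identify them by LC-MS/MS, since retention matches alone are insufficient.

Quantify from the undigested profile, exclude only demonstrated artefacts, and report remaining unknowns as unassigned, with their glucose unit values and percentage areas.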